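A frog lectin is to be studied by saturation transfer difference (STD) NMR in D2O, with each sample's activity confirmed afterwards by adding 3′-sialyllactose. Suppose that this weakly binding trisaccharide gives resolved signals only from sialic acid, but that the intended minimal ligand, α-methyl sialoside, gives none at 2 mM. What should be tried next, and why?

**Model answer.** Inactive protein is the obvious suspect, but the activity check excludes it. The weak point is that the fragment was chosen by equating no response with no role. Indirect readouts miss events that lack the particular consequence being scored. Thus yeast survival conceals efficient DNA cutting near a dispensable chromosome end, because that break needn't kill.

STD scores saturation reaching resolved, nonexchangeable protons, which a galactose contact through O4 and C6 needn't produce. The fragment is probably too short.

A neighbouring sugar can be silent even at its linkage proton while providing around 30% of the interface, enough to decide whether binding is detectable. Next, test 6′-sialyllactose alongside the glycoside and parent, separately at 2 mM, with 25–50 µM protein and 2 s saturation. If only the parent binds, galactose and its linkage probably matter. If both isomers bind, suspect additional contacts that tolerate either linkage. Confirm by competition or affinity measurements.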